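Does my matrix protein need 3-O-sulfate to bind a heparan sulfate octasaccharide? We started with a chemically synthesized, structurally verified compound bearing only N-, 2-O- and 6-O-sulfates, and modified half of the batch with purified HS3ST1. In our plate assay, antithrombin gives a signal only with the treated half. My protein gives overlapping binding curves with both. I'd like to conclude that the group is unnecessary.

Go ahead with that conclusion for this octasaccharide. A negative antithrombin result can mislead with cell-derived chains, which may carry unrecognized 3-O-sulfated motifs even after HS3ST1 deletion. Your untreated compound was built chemically without that group, so its absence is already established.

Subtract the blank wells, confirm comparable coating, and fit both titrations over concentrations spanning half-maximal binding. Report the apparent affinities with their uncertainty from independent repeats, and state that the protein binds this sequence without 3-O-sulfate. No further structural analysis of the untreated compound is needed.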